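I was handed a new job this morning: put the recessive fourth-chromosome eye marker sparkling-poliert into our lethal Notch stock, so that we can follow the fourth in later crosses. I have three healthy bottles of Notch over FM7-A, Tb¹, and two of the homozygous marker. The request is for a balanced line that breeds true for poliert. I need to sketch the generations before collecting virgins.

Can the final father exist? Notch sons die, so he must carry the balancer. But FM7-A comes in two pieces: Ts(1), bearing Bar and Tubby, and Ts(4), an unmarked fourth holding the rDNA and essential X tip. The best I can get is Ts(1)/Y; Ts(4)/poliert. Replacing Ts(4) with a second poliert chromosome kills him, so the usual quarter of homozygotes will be missing among these males, however many I screen.

I will transfer Notch to fluorescent FM7c first. Afterwards I will select poliert homozygotes of both sexes, which clears out Ts(4) too.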